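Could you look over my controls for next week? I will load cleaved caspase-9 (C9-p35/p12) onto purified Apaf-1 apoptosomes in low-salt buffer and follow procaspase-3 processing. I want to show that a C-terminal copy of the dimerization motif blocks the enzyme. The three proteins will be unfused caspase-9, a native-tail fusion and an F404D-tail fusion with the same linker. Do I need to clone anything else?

No, those three will do, because you are working with C9-p35/p12. The native tail inhibits this cleaved form and the F404D tail spares it, both on purified apoptosomes and in activated lysates. That holds in low salt, so your buffer can stay as it is.

My answer would differ for full-length uncleavable caspase-9, ProC9-TM. On apoptosomes, that form is completely inhibited by the F404D tail, even though the same substitution disrupts the native dimer interface. Work with that form calls for a scrambled motif of unchanged composition on the same linker, which leaves it as active as unfused enzyme. Your experiment does not need the extra construct.

Bring your three proteins to the same concentration and add them to portions of one apoptosome mix. Add procaspase-3, sample at matching times, and run the samples together. Expect processing with the unfused and F404D-tail enzymes and a block with the native tail. Those lanes also document that the control works in your assay. Go ahead next week with F404D as the negative control.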